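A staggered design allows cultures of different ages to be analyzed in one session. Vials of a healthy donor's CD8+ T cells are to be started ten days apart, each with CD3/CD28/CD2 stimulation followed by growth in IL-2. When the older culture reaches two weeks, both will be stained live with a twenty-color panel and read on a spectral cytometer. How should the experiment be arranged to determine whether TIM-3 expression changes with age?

Arrange for both cultures to supply a lysate as well as a stained sample. A shared session reduces technical variation, but antibodies applied to intact cells report only surface protein, whatever instrument reads them. In cells grown this way, surface TIM-3 is lower on day 14 than on day 4, yet mRNA normalized to 18S rRNA and total protein normalized to actin are markedly higher.

The stain misses more in the older cells because more of their TIM-3 is internal. Differences in antibody, protein state and normalization may also contribute to the disagreement.

Begin by counting each culture and dividing it in two. Stain the first portion with the panel. For TIM-3, PE-conjugated F38-2E2 can be used at 5 µL per test for 30 minutes on ice. Save forward scatter as an indication of cell size.

Lyse the second portion, load the same number of cells in every lane, and probe with D5D5R and for β-actin. Work out TIM-3 per cell and per actin. Loading by cell number matters most here, because it puts the blot on the same footing as the cytometer.

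Next, compare the trends. Where surface signal and total per cell agree, the panel gives the correct direction. Where the total increases only after division by actin, the increase belongs to the normalization. Where the surface dims but total per cell is maintained or increased, the panel is failing to follow total expression.

In that last case, look for the internal pool with a confocal microscope. Fix cells in 2% paraformaldehyde, treat with 0.1% Triton for 5 minutes, and block in 1% FBS for 30 minutes. Incubate with unconjugated F38-2E2, followed by a fluorescent secondary against its isotype, each for 30 minutes at 1 µg/mL.

Finally, plot surface and total TIM-3 against culture age in adjacent panels, each labeled for what it measures.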